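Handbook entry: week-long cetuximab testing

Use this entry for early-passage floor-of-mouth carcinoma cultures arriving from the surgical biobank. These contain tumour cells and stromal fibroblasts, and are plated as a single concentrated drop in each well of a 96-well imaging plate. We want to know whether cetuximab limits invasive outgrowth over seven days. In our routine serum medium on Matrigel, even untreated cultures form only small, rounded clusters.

1. Prepare 4 mg/mL Matrigel with no collagen I. Although collagen is tempting for invasion, fibroblasts pull it inward and can ruin the gel in roughly five days, imitating drug-induced shrinkage.
2. Set 30 µL per well for two hours, then spot 5,000 cells in 5 µL. Scattered cells grow poorly.
3. Feed with equal volumes of complete endothelial growth medium and filtered fibroblast-conditioned medium. This mixture drives the invasion.
4. Check untreated wells from each isolate for retraction through day seven, since the recipe has not been widely tested.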